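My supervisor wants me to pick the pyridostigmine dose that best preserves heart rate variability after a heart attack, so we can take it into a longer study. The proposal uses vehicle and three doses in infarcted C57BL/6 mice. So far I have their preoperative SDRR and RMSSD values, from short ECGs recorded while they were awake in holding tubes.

Normally I would compare each dose with vehicle, but restrained C57BL/6 mice start so low that infarction leaves almost no loss to prevent. C57BL/6 × 129/Sv F1 hybrids offer three to four times the baseline and a fall of around 60–80%. I will plan on those, ordering two females or 2.5 males per survivor because about half die after infarction. Laboratories disagree on this effect, so before dosing I will compare both backgrounds in our own tubes and confirm that infarcted hybrids really drop below shams.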